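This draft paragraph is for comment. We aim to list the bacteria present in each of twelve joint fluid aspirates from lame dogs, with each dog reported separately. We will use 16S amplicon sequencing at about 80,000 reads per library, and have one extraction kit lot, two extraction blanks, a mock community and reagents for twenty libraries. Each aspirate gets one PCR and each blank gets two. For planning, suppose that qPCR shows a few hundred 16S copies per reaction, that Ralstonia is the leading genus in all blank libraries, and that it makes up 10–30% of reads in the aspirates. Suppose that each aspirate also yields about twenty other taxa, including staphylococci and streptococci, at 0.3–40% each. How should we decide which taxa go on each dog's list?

The tempting rule is to delete whatever appears in the blanks and list the rest, so let's see what that does at this input. With 300 copies per reaction, a taxon at 0.3% represents about one starting molecule, although it yields 240 reads. Ralstonia at 10–30% represents roughly 30–90 copies. Molecules limit us long before sequencing depth does.

Would four blank libraries catch all the contaminants? They should catch the common ones, but reagents usually also carry many rare taxa, each landing in a tube by chance. Those libraries sample only two extractions, so a contaminant could easily miss them all and appear in one dog. Using a single kit lot removes lot differences but leaves this lottery intact.

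Could we require a taxon to recur across dogs? No, because a real infection may affect only one. Deleting familiar skin organisms fails too, since staphylococci and streptococci are known causes of canine joint infection. Repeating every PCR would help, but twelve aspirates, four blank libraries and the mock leave only three spare.

Ralstonia itself offers a way through. It leads every blank, so its share in each aspirate roughly marks how high reagent contamination reaches in that tube. Other reagent contaminants should seldom exceed it. A taxon at 40% against 10% Ralstonia is persuasive, whereas one at 3% against 30% is not, however clean the blanks are for it. I am fairly confident of that ordering, though amplification bias makes exact boundaries a judgement.

I would therefore set the threshold dog by dog. List taxa exceeding that aspirate's Ralstonia as supported. Call those between about a fifth of its level and its full level provisional, provided they are absent from all blanks. That lower boundary is 2–6% of reads, or roughly 6–18 molecules. Report everything else as indistinguishable from background, which does not mean absent. Spend the three spare libraries on the aspirates with the most clinically important provisional calls, re-extracting if fluid remains, and promote only those taxa that return at a comparable level.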